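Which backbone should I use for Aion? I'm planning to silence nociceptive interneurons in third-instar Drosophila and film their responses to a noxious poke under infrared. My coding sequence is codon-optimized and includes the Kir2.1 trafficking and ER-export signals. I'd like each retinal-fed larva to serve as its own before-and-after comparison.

Best answer: An animal can be its own control only if carrying the tool is harmless. Boosting both synthesis and surface targeting of a membrane protein can undermine that, possibly by adding a standing leak or overtaxing the cell.

Your sequence supplies the targeting, and a 20xUAS vector would supply the synthesis. Together they impair these larvae before silencing, so your paired differences would undersell the neurons even if significant.

Choose a 5xUAS backbone such as pUAST-attB, which is enough for inhibition. The evidence covers Aion in one neuron type, so anyone using KCR1 should still begin with its validated 20xUAS lines. Then film your retinal-fed larvae, without activating light, next to driver-only and effector-only controls. If they respond abnormally, look for stray light, which slow channels integrate over minutes, and retest after closing at 595 nm. Lower expression if the abnormality survives both.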